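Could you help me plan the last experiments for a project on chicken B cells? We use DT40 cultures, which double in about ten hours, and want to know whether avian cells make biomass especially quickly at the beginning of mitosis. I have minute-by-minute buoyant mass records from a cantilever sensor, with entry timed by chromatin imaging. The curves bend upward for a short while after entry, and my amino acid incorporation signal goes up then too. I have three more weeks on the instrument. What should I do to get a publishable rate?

Spend that time weighing cells whose mitotic swelling is blocked, and check that the block spares translation. Solutes taken up as cells swell could produce your upward bend, even with incorporation rising alongside it. Your cells add under 2% to their mass in 15 minutes, so a few tenths of a percent matters.

In week one, titrate EIPA, which inhibits sodium–proton exchange, starting from 10 µM. You need a dose that suppresses the volume increase without slowing G2 growth. Support for this approach is slim and comes from mouse cells, so verify both in DT40.

In week two, record treated and vehicle cells, with exposure beginning one to four hours before entry and continuing throughout. For each cell, divide the mass-normalised slope of the first 15 mitotic minutes by that of the preceding 30, stopping before the slowdown toward metaphase.

In week three, compare ten-minute O-propargyl-puromycin labelling in both conditions, expressing prophase relative to G2.

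With translation intact, publish the treated ratio as your biosynthesis proxy and its shortfall from vehicle as swelling-associated. Reduced translation would leave the attribution open.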